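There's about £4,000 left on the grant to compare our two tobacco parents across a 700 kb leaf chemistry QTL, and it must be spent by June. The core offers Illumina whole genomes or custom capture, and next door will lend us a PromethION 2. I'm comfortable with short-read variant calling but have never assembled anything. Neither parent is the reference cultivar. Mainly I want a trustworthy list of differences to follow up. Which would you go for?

I'd borrow the PromethION. Short reads can mismap between tobacco's subgenomes, and capture misses sequence absent from the reference.

1. Extract high molecular weight DNA from young, dark-treated leaves and deplete short fragments.
2. Run one flow cell per parent, aiming for 20x (about 90 Gb), with washes and reloads. Budget roughly £2,500 to £3,000, but get quotes now.
3. Basecall in Dorado's super accuracy mode and assemble with hifiasm's ONT mode, which is one command on a high-memory node.
4. Locate your flanking markers, compare the intervals with minimap2 and SyRI, and confirm differences against the reads in IGV. Also check read depth against the whole reference. A stretch near zero, with double depth over its homoeologue, suggests one copy has replaced the other, which clean marker calls can hide.

Spend the remainder on Illumina to check small indels. If you can't get long DNA by April, switch to Illumina whole genomes, accepting an incomplete structural variant list.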